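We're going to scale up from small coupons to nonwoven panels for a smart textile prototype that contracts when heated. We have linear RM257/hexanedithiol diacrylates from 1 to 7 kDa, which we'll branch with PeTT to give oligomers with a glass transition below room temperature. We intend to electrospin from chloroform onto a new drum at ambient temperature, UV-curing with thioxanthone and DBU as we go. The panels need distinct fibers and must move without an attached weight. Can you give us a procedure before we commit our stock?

The main change is to warm the collector with an infrared lamp. Ambient collection seems a sensible way to stop soft fibers from merging and losing orientation, yet with your chemistry warming improves both their definition and their mesogen alignment.

1. Choose the blend. Define R = 2 × (moles of tetrathiol)/(moles of oligomer), and keep it below 0.5 to avoid microgels. Shorter precursors need more branching. Theoretical crosslink density is (4 − 3R)/(2Mn + RM), where Mn is the mole-weighted average precursor molar mass and M is the molar mass of PeTT. Masses in kg/mol give mmol/g. Aim near 1.15, with 0.9–1.4 as a guide. Sparse networks lose alignment, and very dense ones will not move unloaded.
2. Mix the precursors cold with PeTT in dichloromethane, add DBU, and stir for 24 hours at 40 °C.
3. Dissolve the branched product in chloroform at 0.3 g/mL, going higher for short precursors. Add 8–16% thioxanthone and 12–20% DBU by oligomer mass.
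4. Use a 250 W infrared lamp to bring the drum surface to about 50 °C, with the chamber at 26 °C.
5. Spin a small piece under 365 nm light at 0.4 W/cm². Workable settings are 20 kV, 1 mL/h and a 0.51 mm needle placed 20 cm from a 3 cm diameter drum at 5000 rpm.
6. Spin another piece from that solution, changing only the infrared lamp to off.
7. Wash both in dichloromethane. Compare shape by electron microscopy and alignment by polarized microscopy, as neither guarantees the other. Keep the heating unless it makes things worse, in which case lower the temperature. If both pieces are poor, adjust initiator, UV and crosslink density.
8. Cycle an unloaded, washed strip between 30 and 125 °C. At the optimum, its length should change by roughly one third.

Then spin your panels at the drum temperature you chose in step 7.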